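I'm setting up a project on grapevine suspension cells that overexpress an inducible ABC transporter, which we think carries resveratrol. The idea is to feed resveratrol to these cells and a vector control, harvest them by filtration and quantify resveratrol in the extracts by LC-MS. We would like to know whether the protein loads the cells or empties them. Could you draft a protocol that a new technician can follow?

Design the assay to account for resveratrol and its conjugates on both sides of the filter. In tobacco BY-2 cells fed fraxetin, the exporter NtPDR3 can leave more free compound inside while stored glycosides decline about fivefold, making it resemble an importer. That behaviour is known for a different system, so begin by checking whether your cells conjugate their substrate.

1. Run fed and unfed cultures by LC-MS. Search for products that increase on feeding, including those heavier by 162.053 Da per hexose. The unfed samples also reveal anything the cells make themselves. If metabolism is negligible, resveratrol alone in cells and medium will suffice.
2. Bring both lines to the same density and give both the induction treatment.
3. Feed 20 µM resveratrol for 60 minutes as a starting condition, keeping unfed flasks of each line for background subtraction.
4. Filter, record the volume of medium, and freeze cells and medium straight away.
5. Extract the cells in acidified methanol. Quantify parent and conjugates in both fractions, using resveratrol and a glycoside standard such as piceid.
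6. Convert to moles and add all forms to obtain a cell total, C, and a medium total, M.
7. Calculate recovery as (C + M)/amount added. Investigate any gap between the lines, because unequal losses can pass for transport.
8. Calculate retention as C/(C + M). This is the main comparison.
9. If conjugation is substantial and you have no other evidence of direction, try comparing conjugating and hydrolysing activities in lysates, since cells that conjugate less also trap less. Equal activities with lower retention support export, although they cannot prove it because lysis destroys compartments. Unequal activities call for an inactive-transporter control or a vesicle assay.

Reduced secretion after silencing the gene would provide independent support. These whole-cell data will not tell you which chemical form crosses the membrane. Report lower retention with more compound in the medium as likely export, whichever way free cellular resveratrol moves.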